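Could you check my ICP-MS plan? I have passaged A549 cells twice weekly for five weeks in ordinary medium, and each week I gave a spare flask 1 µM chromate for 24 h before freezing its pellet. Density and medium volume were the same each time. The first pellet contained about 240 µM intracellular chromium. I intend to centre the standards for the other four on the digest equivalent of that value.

Centre the standards on that value, as you propose. A first-day reading can mislead when cells remain in chromate through repeated passages, where the burden may settle considerably lower. Your stock grew in ordinary medium, so every pellet represents a first 24 h exposure under the same conditions.

Multiply 240 µM by cell number and mean cell volume, then divide by final digest volume to find the midpoint. Prepare your usual standards on either side, include a blank, and run the four pellets.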